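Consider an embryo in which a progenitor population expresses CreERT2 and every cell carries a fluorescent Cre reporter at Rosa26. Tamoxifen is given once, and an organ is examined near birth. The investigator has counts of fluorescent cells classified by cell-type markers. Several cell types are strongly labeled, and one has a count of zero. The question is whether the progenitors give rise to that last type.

A descendant is counted only if its reporter recombined in an ancestor and its signal is then detected. These are separate events, and brightness helps only with the second.

1. Let p be the probability that a progenitor recombines during the pulse, and let d be the probability of detecting a recombined cell. If the sampled tissue holds N true descendants of a given type, the expected labeled count is N × p × d.
2. Those descendants come in clones. If they derive from k independently recombining founders, the chance that none is marked is (1 − p)^k. For an illustrative k of 20, this is about 82% when p is 0.01 and about 1% when p is 0.2. A cell type with many more founders will show bright cells in either case.
3. When Cre activity is limited, p can differ more than tenfold between reporters, even at one locus. A zero may therefore reflect the reporter, and better imaging cannot repair it.
4. To isolate that effect, hold the driver and exposure constant. Crossing driver heterozygotes to R26R-EYFP/mTmG mice puts both reporters in one pregnancy.
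5. For each driver-positive embryo, measure f = recombined live cells / all live cells by flow. If both signals are well resolved, f(EYFP) / f(mTmG) approximates the ratio of their p values. Calculate it within each of several litters.
6. Raise d by staining single-reporter sections with anti-GFP. Search thick sections for clusters, and compare marker-positive labeled cells / all labeled cells between reporters.
7. Verify any new fate with independent markers, driver expression at induction, and tamoxifen-free controls.

Because p stays below one, a compartment's labeled fraction is a lower bound on the contribution. As both reporters approach saturation, their difference should shrink. EYFP outperforms the brighter mTmG with Wnt2-CreERT2, but the evidence is limited and the mechanism unknown, so other drivers need their own comparison. The ratio is too variable to serve as a correction factor.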